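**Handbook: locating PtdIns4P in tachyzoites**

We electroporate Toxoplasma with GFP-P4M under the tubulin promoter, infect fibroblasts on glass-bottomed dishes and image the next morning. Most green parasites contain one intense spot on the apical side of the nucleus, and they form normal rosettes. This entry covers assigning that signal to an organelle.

Most people pick the brightest cells and call the spot Golgi. However, abundant P4M can create that spot, a cluster of undersized vesicles holding dense granule cargo, probably by sequestering PtdIns4P. Affected parasites grow normally, so rosettes cannot validate the probe.

1. Prepare probe-free parasites alongside P4M and non-binding P4M K568A transfections. You need to see undisturbed granules.
2. Stain all three for GRA3. Cargo reveals clustering even where there is no probe signal.
3. Using that channel alone, score granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates. This is the deciding test, because excess clustering with P4M means the probe caused it.
4. Repeat with the weaker binder GOLPH3, and bin cells by total fluorescence. Keep bins whose granules match probe-free parasites, since even GOLPH3 can disturb them at very high expression.
5. Co-stain for TgSORTLR to identify trans-Golgi signal. Expect a juxtanuclear stack and small apical puncta, and report only pools seen with undisturbed cargo.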